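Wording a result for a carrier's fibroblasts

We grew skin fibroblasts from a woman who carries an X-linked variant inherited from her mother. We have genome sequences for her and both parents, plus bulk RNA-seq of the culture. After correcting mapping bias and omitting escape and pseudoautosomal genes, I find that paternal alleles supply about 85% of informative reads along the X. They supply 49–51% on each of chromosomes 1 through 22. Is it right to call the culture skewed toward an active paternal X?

It is, and you can give the ratio as roughly 85:15.

What sometimes undermines such a claim is an imbalance that extends across the genome. Cells from a second person, for example, could shift allele fractions on many chromosomes at once, and looking at the X alone would not reveal it. For this reason, people working from RNA alone put two autosomes of about the X's length through their X pipeline and drop any sample in which either folds to 0.60 or above.

You mention that all 22 autosomes split evenly between the parents in this very library. That rules out a global shift, and your heterozygous sites and their phase come independently from DNA.

Go ahead and summarize the paternal fraction across genes, with an interval obtained by resampling genes. State that about 85% of the cultured cells have the paternal X active, leaving about 15% that use the X carrying the variant. Do specify that this describes the culture, because some clones can outgrow others during passaging.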